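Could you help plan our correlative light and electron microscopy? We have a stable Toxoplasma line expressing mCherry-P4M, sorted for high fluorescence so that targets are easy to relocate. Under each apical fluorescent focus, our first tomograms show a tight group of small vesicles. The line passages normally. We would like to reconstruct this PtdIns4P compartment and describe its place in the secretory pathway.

First establish whether those vesicles gather in parasites without the probe. Highly expressed P4M can pile up dense granule cargo in small vesicles while leaving growth intact. Tomography will resolve an induced structure as faithfully as a native one.

Stain your line and its probe-free parent for GRA3, then count vacuoles with dispersed, clustered or absent granules. Clusters that are common in your line and rare in the parent are probe-induced. Section the parent too. Induced vesicles are roughly 150 nm across, against about 250 nm for normal granules.

For a controllable line, fuse the probe to an auxin degron and select clones with it suppressed. Induced cargo clusters should appear within several hours of auxin removal and disappear about a day after its return.

For native reconstructions, target dim cells or use the weaker binder GOLPH3, at a brightness where GRA3 matches the parent. Do not present the cluster as a normal maturation intermediate, because that remains unproven.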